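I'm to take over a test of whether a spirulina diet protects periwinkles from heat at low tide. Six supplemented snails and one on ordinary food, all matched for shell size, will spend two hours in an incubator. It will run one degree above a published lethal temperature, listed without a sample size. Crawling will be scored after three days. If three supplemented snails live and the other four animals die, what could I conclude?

Anyone would ask whether the survivors were simply bigger, but the size matching covers that.

What bothers me is that one route to the outcome has been set to nothing before we start. Leave a real contribution out of an analysis, and the term that remains takes the credit. Brain imagers meet this when they omit confidence from a regression, and activity that follows confidence swells the apparent effect of an option's value.

My missing term is the snails' own heat tolerance, and my remaining term is diet. Any error therefore flatters the spirulina. I'd be announcing 50% protection when half might live on any food. I don't know that they would, but that published temperature could rest on one animal, and an extra degree verifies nothing.

So I could only give the counts and say that the test can't tell. Three of six against none of one yields a one-sided Fisher's p of about 0.57.

I'll ask how many snails lie behind the published figure. Until the baseline is verified in our incubator, I'll plan on some controls living. To tell 90% from 50%, I need about 26 per diet, randomised and heated together, and I'll judge the diet against those controls.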